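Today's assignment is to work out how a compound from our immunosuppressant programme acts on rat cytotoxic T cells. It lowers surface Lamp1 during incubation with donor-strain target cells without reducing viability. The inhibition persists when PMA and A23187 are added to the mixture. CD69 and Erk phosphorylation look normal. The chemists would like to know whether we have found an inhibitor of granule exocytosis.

I first need to consider what the stimulants replace. They substitute for TCR signals, yet the T cell must still hold its target through integrins to secrete fully. A compound that weakened that hold could spare CD69, Erk and even centrosome polarisation.

My most useful missing condition is therefore stimulants without targets. For vehicle and compound, I will read Lamp1 and CD69 after 90 minutes with nothing, stimulants, targets, or both, starting at 10 ng/mL PMA and 1 µM A23187. Parallel wells get 10 µg/mL anti-LFA-1 or isotype.

I will calculate Lamp1 with both minus Lamp1 with stimulants alone. If only this difference shrinks, I suspect contact. If the stimulants-only response falls, I suspect secretion. I will also count conjugates by two-colour flow as a fraction of all T cells, and follow any contact defect with ICAM-1 adhesion and DNA tension probes.

Findings elsewhere are inconsistent and mostly concern mice, so I must check that our rat controls respond measurably to stimulants alone. For now, I will tell the chemists that the step is unresolved.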